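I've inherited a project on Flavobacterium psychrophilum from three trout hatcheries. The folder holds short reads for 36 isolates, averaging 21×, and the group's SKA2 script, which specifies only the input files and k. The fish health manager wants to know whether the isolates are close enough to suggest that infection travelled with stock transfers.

Most people would just launch the script. At 21×, though, its implicit minimum of five copies per k-mer could cost me most of the true SNPs, and separate hatchery populations would seem linked. I'll let the counts set the limit. That means running `ska cov` at the script's k, shallowest isolates included, and finding the low point between the error and coverage peaks. I anticipate 3, which I'd supply as `--min-count` to `ska build`. I'll compare distances under both settings, remembering that even the tuned run may miss about a tenth.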